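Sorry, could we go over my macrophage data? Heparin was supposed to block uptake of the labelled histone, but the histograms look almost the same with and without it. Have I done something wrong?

Not necessarily, and there's no need to apologise. Macrophages can take up histones by routes heparin doesn't block, and may also ingest histone and heparin complexes, so the result could be real. I'd check three things in one repeat:

- Surface binding or dead cells may mask a drop. Add a viability dye and a 4 °C control. If the cold sample is bright, strip with trypsin, or quench with trypan blue for fluorescein.
- Heparin may be too low or added too late. Low doses can inhibit, but may also cluster histone into readily ingested particles, offsetting the block. Premix 1, 10, 100 and 300 µg/mL with histone for 15 minutes, reaching at least one chain per histone, then allow 30 minutes of uptake.
- Aggregates may be getting phagocytosed. Spin the stock and inspect the unspun mixtures microscopically.

Compare background-subtracted medians, checking they're on scale. If nothing shifts, try cytochalasin D to test for phagocytosis or macropinocytosis.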